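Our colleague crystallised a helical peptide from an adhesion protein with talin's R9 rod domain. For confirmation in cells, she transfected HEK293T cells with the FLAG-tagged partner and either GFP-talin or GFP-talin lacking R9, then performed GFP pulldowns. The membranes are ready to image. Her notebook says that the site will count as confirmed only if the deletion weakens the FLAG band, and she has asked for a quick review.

That criterion could reject a correct structure. R9 contacts talin's head to help keep the molecule closed, and the rod contains several similar bundles that bind helical motifs. Deleting R9 may expose more binding capacity than it removes, so favour a faint wild-type band and a stronger deletion band. The size of any gain is unpredictable, and opening would need separate testing.

She should confirm the site with isolated R9, test other rod fragments for additional sites, and check that deleting the partner's helix abolishes binding to both talin constructs.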